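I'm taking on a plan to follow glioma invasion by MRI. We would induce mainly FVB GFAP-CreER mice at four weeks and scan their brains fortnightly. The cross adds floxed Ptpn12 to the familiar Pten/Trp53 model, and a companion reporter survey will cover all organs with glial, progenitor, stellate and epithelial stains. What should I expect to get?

Covering all organs sounds thorough, yet every stain comes from what the promoter is already believed to do. Identity markers often extend to populations left out of their validation, and those then pass for the expected type. I remember that pinkness, the usual sign of bacteria in root nodules, also develops in uninfected swellings on hormone-treated chickpeas. Looking at more roots would never correct that score.

Nor will more organs correct mine. I would take a labeled cell on a vessel for a Schwann cell or an astrocyte endfoot, get a reassuring map, and book scans for mice that might not last long enough.

In fact, one GFAP-CreER line on this background recombines in a small percentage of skin endothelial cells. The familiar model gives no vascular warning in the skin, but with Ptpn12 also deleted, nearly every mouse gets angiosarcoma. If ours is that line, I should expect the same, and otherwise I need to measure its reach.

So CD31 goes into every tissue's panel. Using our regimen and uninduced controls, I'll section head, paw and perianal skin even if it looks blank, pick out vessels, and check each for reporter in confocal stacks. If endothelium is labeled, I'll inspect the cohort regularly for dark skin lesions.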